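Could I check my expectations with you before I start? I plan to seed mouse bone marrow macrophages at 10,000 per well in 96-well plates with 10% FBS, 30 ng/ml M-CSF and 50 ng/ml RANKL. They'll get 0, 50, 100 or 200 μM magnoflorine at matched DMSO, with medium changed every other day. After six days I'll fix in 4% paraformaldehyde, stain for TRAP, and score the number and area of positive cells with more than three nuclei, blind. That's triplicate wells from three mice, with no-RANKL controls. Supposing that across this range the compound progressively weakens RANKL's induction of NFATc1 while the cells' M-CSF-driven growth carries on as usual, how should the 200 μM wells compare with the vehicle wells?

Your readout sits directly downstream of NFATc1, which drives both TRAP expression and fusion genes such as DC-STAMP. Weakening its induction should leave more cells as mononuclear precursors, and with M-CSF-driven growth intact, a shortage of cells won't explain the difference.

I did wonder whether continued growth could work against you, since crowding affects fusion and undifferentiated cells keep dividing. However, every well starts at the same, fairly ordinary density, and extra neighbors can't readily compensate for a weak fusion program. Denser treated wells would mostly be a consequence of the inhibition.

The other consideration is timing. Mature mouse osteoclasts are short-lived, so vehicle wells could peak and begin dying before fixation, and merging into a few giant cells can lower their count. To reverse the comparison, though, the controls would have to lose most of their osteoclasts. Six days with regular feeding is a normal window, and your area measurement covers the merging problem. A look at the wells on days four and five is enough.

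You should expect the 200 μM wells to have clearly fewer and smaller TRAP-positive cells with more than three nuclei, and less total osteoclast area, than vehicle, with 50 and 100 μM falling in between. They should still be well populated, mainly with mononuclear cells that stain weakly or not at all. How closely they approach the no-RANKL wells, which should have essentially no osteoclasts, depends on how far NFATc1 falls.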